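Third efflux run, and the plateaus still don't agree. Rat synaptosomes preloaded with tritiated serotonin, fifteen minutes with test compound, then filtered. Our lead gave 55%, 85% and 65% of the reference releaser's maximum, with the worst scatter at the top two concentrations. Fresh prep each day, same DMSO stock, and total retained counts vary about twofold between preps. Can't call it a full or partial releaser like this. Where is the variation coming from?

Most likely it comes from the preps, amplified by the long incubation. Twofold differences in retained counts suggest varying amounts of healthy tissue, and over fifteen minutes leak eats into your window while a slow releaser catches up with the reference. Match protein, and normalize each run between its own vehicle and maximal reference wells.

Scatter at the top also suggests precipitation, DMSO effects or release independent of SERT. Keep DMSO constant, ideally at 0.1%, and check those dilutions for cloudiness.

Next, run one prep at 2, 5 and 15 minutes with vehicle, reference and your top two concentrations, with and without 1 µM fluoxetine. Include 1 µM reserpine to remove vesicular storage. Compare only early, fluoxetine-sensitive release. If that still wanders, switch to superfused SERT cells.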